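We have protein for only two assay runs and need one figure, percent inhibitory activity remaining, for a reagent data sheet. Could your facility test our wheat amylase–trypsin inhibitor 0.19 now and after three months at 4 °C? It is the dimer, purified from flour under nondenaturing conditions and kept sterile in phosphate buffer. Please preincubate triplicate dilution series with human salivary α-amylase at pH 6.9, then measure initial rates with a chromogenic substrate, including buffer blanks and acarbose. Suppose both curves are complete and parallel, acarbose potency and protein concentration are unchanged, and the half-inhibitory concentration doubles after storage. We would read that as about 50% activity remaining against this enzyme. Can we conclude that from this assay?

Let's see what could double that concentration other than a change in the inhibitor. The phosphate storage buffer comes along with every dilution, and it could shift the pH or tie up calcium that the amylase needs. But it is the same buffer on both dates, and your buffer blanks would show its effect. The chromogenic substrate also competes for the active site, and could draw enzyme away from the inhibitor after preincubation. With the same substrate concentration and initial rates, though, that effect is common to both runs, and unchanged acarbose potency argues against a drift in conditions.

The amylase does more than report, because it also soaks up inhibitor. If 0.19 binds tightly, the midpoint depends partly on how much enzyme is present, and acarbose, acting in large excess, would miss that. Could that give you a twofold shift? It would take at least twice as much active enzyme in the second run, which would be obvious in the uninhibited rates you already collect. At the same enzyme dose, tight binding does no harm, since halving the active inhibitor still doubles the amount you must add.

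Then there's the stored protein itself. Loss to the tube wall or evaporation would alter its concentration, which is unchanged, and sterility excludes microbial growth. The dimer might dissociate or partly unfold, but any potency lost that way is just what you want to measure. I can't tell from these curves whether half the molecules have died or all have become weaker. Does that matter for a data sheet? Complete, parallel curves mean that the stored material behaves like a twofold dilution of the fresh material, so either way a user needs twice as much. Relative potency is the fresh midpoint divided by the stored one, which gives one half.

So yes, go ahead with the two runs as planned. That result would support about 50% inhibitory activity remaining against human salivary α-amylase, under these assay conditions, after three months at 4 °C.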